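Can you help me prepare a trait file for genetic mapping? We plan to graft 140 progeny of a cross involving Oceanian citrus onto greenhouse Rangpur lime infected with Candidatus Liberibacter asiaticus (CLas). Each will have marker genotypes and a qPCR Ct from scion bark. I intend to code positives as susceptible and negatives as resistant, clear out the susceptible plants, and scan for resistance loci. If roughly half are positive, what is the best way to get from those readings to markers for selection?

Define the trait from leaves, forced regrowth and budwood transmission before you map or discard anything. In your type of setup, several Oceanian genotypes have CLas-positive stems, sometimes up to the tip, while all three of those tests are negative. Coding from bark would put any such progeny in the same class as plants that behave like sweet orange. Your markers could then track bacterial DNA in stems and miss the resistance you want.

Build the file as follows.

1. Include sweet orange scions as susceptible controls, and confirm infection in every rootstock. An unchallenged scion gets a missing value.

2. Extract midribs (0.5 g) and bark (0.3 g) separately, and run 16S qPCR with 100 ng of DNA. Score Ct values up to 34 as positive, between 34 and 36 as suspect, and over 36 as negative. Follow the leaves for 24 months.

3. Retest positive stems together with midribs and young flush from the same shoot, using susceptible and uninfected controls. Progeny with reproducibly positive leaves are not fully resistant.

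4. For the leaf-negative progeny, graft two apical pieces, each 3–5 cm long, onto healthy sweet orange. Tip-prune the recipients at three months, and test 4–6 of their leaves at 12 and 24 months.

5. Once you have finished with the canopy, cut each of those original scions to 5 cm above the union. Test 5–10 new leaves after 30 days.

6. Code progeny as resistant when leaves, recipients and regrowth are all negative and the sweet orange controls are positive. This class separates them from susceptible plants without establishing immunity. Put confirmed positives from any of the three tests in the other class, and leave incomplete cases as missing.

Run the scan on that classification, store bark Ct in a separate column, and keep the progeny with stem-only signals on the bench.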